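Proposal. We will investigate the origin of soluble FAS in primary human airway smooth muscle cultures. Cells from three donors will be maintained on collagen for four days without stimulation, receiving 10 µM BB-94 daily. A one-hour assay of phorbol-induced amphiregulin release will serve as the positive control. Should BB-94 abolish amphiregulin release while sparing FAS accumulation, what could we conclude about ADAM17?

Review. The inhibitor is validated on one reaction and then interpreted on another, with a different substrate, trigger and duration. A control of that kind shows that the stock is active. It cannot show that the reaction of interest was blocked, and so it can lend confidence to a false negative.

Here the amphiregulin result would tempt you to declare FAS release independent of ADAM17 and redirect the project. Yet in vascular smooth muscle, multi-day basal FAS shedding mostly persists through high, daily doses of BB-94 or GM6001, despite depending substantially on ADAM17. The cause is unknown, and the evidence covers only one substrate in one cell type. I suspect that airway cells could behave likewise, but that needs testing.

Your proposed outcome would not exclude ADAM17, so please make stable knockdown the decisive aim. Include at least two independent lentiviral shRNAs, a non-targeting control, and western blots on days zero and four. Add separate overexpression of TIMP-1, TIMP-2 and TIMP-3, monitoring apoptosis. A response confined to TIMP-3 would support ADAM17, though it has other targets. Conclude dependence if both shRNAs lower FAS per cell, and reject a major role only if strong depletion has no effect, with confidence limits that rule out a meaningful reduction.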